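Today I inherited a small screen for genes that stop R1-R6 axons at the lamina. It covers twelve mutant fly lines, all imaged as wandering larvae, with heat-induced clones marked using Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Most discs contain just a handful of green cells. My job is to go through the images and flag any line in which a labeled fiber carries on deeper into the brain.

A quick pass could flag all twelve lines, because Bolwig's nerve stays GFP-positive under Tub-Gal80 and naturally extends past the lamina. Even without clones, I should see this one bundle running through the stalk. I will identify it first in every image, by its path across the disc and lack of cell bodies there, and set it aside. Only axons connected to green disc cells go on my score sheet. Support for this pattern is slim, so I will verify it in unshocked larvae carrying all the transgenes.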